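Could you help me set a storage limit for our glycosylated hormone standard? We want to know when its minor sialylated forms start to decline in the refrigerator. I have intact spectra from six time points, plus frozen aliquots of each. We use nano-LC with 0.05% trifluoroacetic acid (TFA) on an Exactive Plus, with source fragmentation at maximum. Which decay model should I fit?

Before fitting anything, check for TFA adducts in steps of 113.993 Da, which can obscure those minor forms even at maximum source fragmentation. If they are present, rerun your aliquots using All Ion Fragmentation at 10 eV. The collision cell can lower adducts by about an order of magnitude. For nearly complete removal, also substitute 0.05% difluoroacetic acid, accepting some lost resolution. Merely reducing or partly replacing TFA will not suffice. Support for this is limited, so confirm with paired on/off injections that adducts fall without added sialic acid loss. Then fit the unadducted intensities.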